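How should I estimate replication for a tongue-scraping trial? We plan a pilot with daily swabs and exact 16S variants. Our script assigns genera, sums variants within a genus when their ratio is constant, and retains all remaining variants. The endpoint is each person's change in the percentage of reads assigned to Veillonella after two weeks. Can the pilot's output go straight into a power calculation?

Best answer: Your script groups signals by how steadily they move together, which is an unreliable guide to whether they have one source. Different organisms can keep pace, probably by sharing a niche, and copies from one genome can drift, perhaps as strains turn over. That corrupts organism counts and association networks.

To hurt you, though, a wrong grouping would have to move reads into or out of the genus. Your merges stay within genera and discard nothing. Whether two Veillonella variants occupy one row or two, the numerator and denominator are identical, and so is the variance.

Go ahead. Calculate each pilot participant's change, take the standard deviation of those changes, and use it with the smallest effect you care about in the usual power calculation, counting people as the replicates.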